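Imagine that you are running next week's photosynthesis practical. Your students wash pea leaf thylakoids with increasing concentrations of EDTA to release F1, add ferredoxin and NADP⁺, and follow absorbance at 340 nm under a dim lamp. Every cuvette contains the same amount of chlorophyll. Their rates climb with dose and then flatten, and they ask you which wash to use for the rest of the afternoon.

Such curves arise because removing F1 lets protons leak out, freeing electron transport until something else limits it. With cyanobacteria in weak light, we would distrust the flat portion, since EDTA also removes their phycobilisomes, and we would restore those antennae before comparing rates. But these membranes came from peas. Plants have no phycobilisomes, and their chlorophyll antennae sit within the membrane, so there is nothing of that kind to replace. Read the curve normally. Take the lowest dose on the plateau, and confirm with a chemical uncoupler that little further stimulation remains.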